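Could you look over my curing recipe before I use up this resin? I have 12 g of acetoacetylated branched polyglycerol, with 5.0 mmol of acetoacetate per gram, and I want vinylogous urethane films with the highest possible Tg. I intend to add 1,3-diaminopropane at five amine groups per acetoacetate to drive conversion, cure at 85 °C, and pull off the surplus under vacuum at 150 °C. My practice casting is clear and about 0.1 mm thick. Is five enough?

Five is probably far too much, and I would start at 1.2. A large excess leaves many diamines attached at only one end. The loose end of 1,3-diaminopropane can add to its own enamine, making a six-membered cyclic aminal that occupies an acetoacetate but connects no chains. It appears to withstand hot vacuum even in films as thin as yours, so Tg peaks near stoichiometry and then drops.

1. Weigh the diamine accurately. Its mass in milligrams is the amine ratio times millimoles of acetoacetate times 37.06. A ratio of 1.2 takes 222 mg per gram of your resin.
2. Cast small films at 1.0, 1.2, 1.5, 2.0 and 2.5, plus one at 5. Cure and strip them identically.
3. Make a control series with a long ether diamine. A spacer of n atoms would close a ring of n + 3, which is unfavorable for long spacers. Their pendant amines become crosslinks through transamination as the surplus leaves, so Tg should level off, though probably below your propanediamine maximum.
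4. Take infrared spectra before and after stripping. Enamine bands near 1649 and 1597 cm⁻¹ should replace those at 1739 and 1714 cm⁻¹. A returning 1739 band with one near 1238 cm⁻¹ suggests aminal, whereas unreacted acetoacetate also shows the ketone at 1714.
5. Measure Tg and the width of the transition, which may be unusually broad.
6. Confirm crosslinking by swelling or rubbery modulus. Nitrogen analysis can look stoichiometric even when Tg has fallen, because rings hold nitrogen too.

Commit the remaining resin to the ratio that performs best. The mechanism rests on indirect evidence from one polymer, so trust your own maximum over my starting value.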